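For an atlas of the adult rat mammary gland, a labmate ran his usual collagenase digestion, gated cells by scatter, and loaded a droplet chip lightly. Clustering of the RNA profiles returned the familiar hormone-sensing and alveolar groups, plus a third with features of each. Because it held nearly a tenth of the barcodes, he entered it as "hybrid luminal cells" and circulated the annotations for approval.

The label is premature, because abundance does not exclude doublets. Light loading cannot separate joined neighbors, and gates miss some, so estimated rates can run to about 30%. He should compute each parent group's average normalized profile per sample, mix them equally, and correlate the third group with the result. A correlation reaching 0.99, higher than for either parent alone, points to attached pairs. If raised counts, clustered DoubletFinder calls, and a lack of unique markers all concur, he should remove the entry as putative doublets. A new name requires imaging both programs in single cells.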